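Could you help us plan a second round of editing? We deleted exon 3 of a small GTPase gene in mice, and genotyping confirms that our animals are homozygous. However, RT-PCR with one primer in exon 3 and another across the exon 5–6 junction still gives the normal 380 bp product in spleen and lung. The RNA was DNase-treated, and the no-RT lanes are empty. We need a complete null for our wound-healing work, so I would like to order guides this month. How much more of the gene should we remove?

Find out where that band comes from before ordering guides, because you may already have a null. Mammalian genomes carry retrocopies, which are spliced mRNAs reinserted elsewhere as DNA. A recent one keeps exon 3 and your exon junction. If transcribed, it gives the same 380 bp product despite DNase treatment and clean no-RT lanes, and it would survive a larger deletion too.

1. Search the genome with the spliced mRNA for intronless matches, including inside other genes' introns. Check alternative assemblies, and keep candidates even if expression databases omit them. A cDNA-sized product from genomic DNA also suggests a copy.

2. Align the matches with your gene, including untranslated regions. Pick an enzyme that cuts only the parental amplicon, or design primers whose 3' ends sit on differences.

3. Run digested and undigested products from both genotypes. Wild-type tissue expressing both sources should show fragments plus an uncut band, while a true knockout shows only the uncut band. Loss of the fragments is your key evidence. Digest pure parental product alongside to confirm complete cutting, and remember that parent–copy heteroduplexes can resist the enzyme.

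4. Clone the knockout product and sequence several clones, since one band may hold several copies. Match variants to genomic loci to exclude polymerase errors.

5. Keep confirming that the product requires reverse transcriptase. Use cap-dependent 5' RACE if you need to know whether a copy makes its own capped transcript.

6. Amplify with primers outside the deletion to look for exon-skipped parental RNA.

If the band is entirely copy-derived and no skipped transcript could encode a working protein, keep your line. If it is truly parental, investigate contamination, misgenotyping and incomplete deletion before editing again. When you interpret wound healing, assume neither that a copy is inert nor that it compensates, since detecting RNA does not establish that protein is made.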